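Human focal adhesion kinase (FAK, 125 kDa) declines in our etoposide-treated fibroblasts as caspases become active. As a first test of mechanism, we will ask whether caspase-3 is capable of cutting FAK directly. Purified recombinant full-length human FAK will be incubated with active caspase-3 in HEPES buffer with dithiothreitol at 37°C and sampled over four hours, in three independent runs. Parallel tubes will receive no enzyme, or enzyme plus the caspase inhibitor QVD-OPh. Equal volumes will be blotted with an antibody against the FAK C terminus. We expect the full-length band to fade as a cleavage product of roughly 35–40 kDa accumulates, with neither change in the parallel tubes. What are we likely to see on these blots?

Your prediction first needs a suitable site in the human protein. Human FAK has a caspase-3-type sequence, DQTD, ending at about residue 772 in the flexible region after the kinase domain. Cutting there would release roughly 280 C-terminal residues, or a little over 30 kDa, and this proline-rich fragment could reasonably migrate near 35 kDa. An antibody against the C terminus should recognize it, while missing the complementary piece of about 90 kDa. The released fragment contains the folded focal adhesion targeting domain, so I would expect it to persist.

The buffer components give little cause for concern. Dithiothreitol keeps the caspase's catalytic cysteine reduced, and FAK does not depend on structural disulfides that it could break. HEPES supplies no inhibitory metal. Four hours at 37°C could allow FAK to aggregate, stick to the tube or be cut by a contaminant in its preparation, but your no-enzyme tube would reveal those losses. The caspase may also lose activity, which would make digestion level off without obscuring an early product.

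QVD-OPh inhibits several caspases, but that breadth matters little when caspase-3 is the only one added. Its solvent, at ordinary dilution, should not stop proteolysis, and an unrelated bacterial protease would be unlikely to give a fragment of the predicted size that is also blocked by QVD-OPh. Equal volumes are the appropriate loading basis because the tubes start with the same amount of purified substrate. The two bands may transfer differently, so their intensities need not add up exactly.

You are therefore likely to see the 125 kDa band fade, perhaps incompletely, as a band near 35 kDa accumulates, with both parallel tubes essentially unchanged. That would show that caspase-3 can cut FAK directly, leaving its responsibility for the decline in fibroblasts as the next question. Go ahead as planned.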